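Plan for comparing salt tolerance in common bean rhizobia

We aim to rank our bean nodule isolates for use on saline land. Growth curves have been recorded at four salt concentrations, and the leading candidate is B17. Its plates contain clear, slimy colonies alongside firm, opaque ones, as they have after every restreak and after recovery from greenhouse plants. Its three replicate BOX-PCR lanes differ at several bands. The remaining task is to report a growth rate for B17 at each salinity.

Ranking of B17 will wait, because its curves may combine two organisms. Closely associated bacteria can remain together in colonies and nodules, so the repeated return of both forms does not show that they are one strain. The disagreeing lanes add to that concern.

Instead of streaking again, we will give a single colony five minutes of maximum-speed vortexing in buffer containing sodium deoxycholate. This procedure has had little testing, so we will compare several weak solutions with a no-detergent control and choose one from which both forms recover. A dose that killed either would give misleadingly uniform plates.

After dilution plating and no less than a week of incubation, we will raise several lines of each form. Each must retain its morphology and fingerprint on subculture. We will identify the lines by 16S sequencing and MALDI-TOF, and test them singly on beans beside uninoculated plants, retaining any non-nodulators.

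If they prove stable and genetically different, we will rerun the salt series on each and rank the nodulating strains individually. If they match and still generate both forms, we will provisionally analyze B17 as dimorphic.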